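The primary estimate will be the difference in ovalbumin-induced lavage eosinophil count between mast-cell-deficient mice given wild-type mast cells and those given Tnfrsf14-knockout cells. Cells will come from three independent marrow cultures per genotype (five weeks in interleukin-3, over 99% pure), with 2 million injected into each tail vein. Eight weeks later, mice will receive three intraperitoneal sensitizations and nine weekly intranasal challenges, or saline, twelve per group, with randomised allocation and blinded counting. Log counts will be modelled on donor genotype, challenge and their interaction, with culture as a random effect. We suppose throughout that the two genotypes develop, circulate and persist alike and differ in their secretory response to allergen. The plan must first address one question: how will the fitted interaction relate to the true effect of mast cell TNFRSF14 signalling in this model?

The interaction is the challenge-induced rise in log eosinophil count among wild-type recipients minus the corresponding rise among knockout recipients. Unequal lung engraftment could contribute to this term, since fewer mast cells could mimic weaker signalling. That would require the genotypes to differ in reaching or surviving in the lung. They are taken to develop, circulate and persist alike, and are injected at equal dose and purity, so no such systematic difference is expected. Chance variation between injections adds residual scatter, while variation between preparations is handled by the culture term. Randomisation and blinding protect allocation and counting.

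We will exponentiate the coefficient and report it with a 95% confidence interval that reflects the three cultures per genotype. A value of two would mean that challenge raises eosinophils by twice as large a factor when mast cells carry the receptor.

The fitted interaction should therefore estimate the true effect of mast cell TNFRSF14 on allergen-induced eosinophilia in this model, with sampling error but no expected bias in either direction.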